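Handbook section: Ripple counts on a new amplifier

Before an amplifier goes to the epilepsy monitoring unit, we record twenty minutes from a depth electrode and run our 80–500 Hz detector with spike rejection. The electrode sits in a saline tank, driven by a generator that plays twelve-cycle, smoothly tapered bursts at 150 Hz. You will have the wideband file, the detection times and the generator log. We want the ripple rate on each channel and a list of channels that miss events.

In brain recordings, detections need their frequencies measured on unfiltered data, because strong gamma bursts below 80 Hz can leak through the filter and be counted as ripples. Here the bursts come from a generator set to 150 Hz, and saline produces no gamma of its own. Use the detector's counts in the ordinary way.

1. Match detection times to the generator log. This separates delivered bursts from noise triggers.
2. Count every matched detection as a ripple. Its frequency is already known to lie well inside the ripple band, so no spectral relabeling is needed.
3. Divide each channel's count by the recording time. This gives ripples per minute, the unit used in our reports.
4. Divide the same count by the number of bursts delivered, and list unmatched detections as false alarms. Keeping these apart stops noise from making up for missed bursts.
5. Check the connector, impedance and tank position of any channel that falls short. A poor contact or a weak local signal can look like an amplifier fault.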